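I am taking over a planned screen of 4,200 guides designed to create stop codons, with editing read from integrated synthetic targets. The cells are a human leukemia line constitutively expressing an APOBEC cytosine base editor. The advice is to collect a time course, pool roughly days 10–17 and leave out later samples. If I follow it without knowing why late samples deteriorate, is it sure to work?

I can rely on it in this system, although it does not guarantee a particular correlation. Mean editing and replicate agreement decline from about three weeks after infection, even with coverage kept up. Days 10–17 agree closely, and pooling them gives replicate correlations of roughly 0.9.

I do not need to settle the cause. The editor may be toxic, or weakly expressing subclones may spread for unrelated reasons. Switching to a gentler editor would be a bet on the first explanation, whereas measuring before the decline works under both.

That leaves the practical work. I need two separate infections, passaged above starting coverage, with pellets every three or four days. Mean editing, replicate correlation at positions 4–8 and correlations between days will mark the window's edges. I will remove guides with under 100 reads in any sample, sum the stable days within each infection, and look at agreement again before adding the infections together.

I will schedule days 10, 14 and 17 as my core harvests and keep the declining late samples out of the guide scores.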